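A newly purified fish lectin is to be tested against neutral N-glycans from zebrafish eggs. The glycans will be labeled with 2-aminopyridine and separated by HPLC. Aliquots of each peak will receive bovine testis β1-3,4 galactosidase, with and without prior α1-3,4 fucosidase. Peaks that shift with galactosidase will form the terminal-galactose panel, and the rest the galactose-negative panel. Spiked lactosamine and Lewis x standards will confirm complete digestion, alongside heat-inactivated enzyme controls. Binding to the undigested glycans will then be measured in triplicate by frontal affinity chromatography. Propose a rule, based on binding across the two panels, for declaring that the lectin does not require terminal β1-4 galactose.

The panels are defined by what an enzyme removes, whereas the conclusion concerns what the glycans carry. A shift is good evidence of terminal β-galactose, though this enzyme does not distinguish the 1-3 linkage from the 1-4. Failure to shift is weaker evidence, because it can mean either that galactose is absent or that its surroundings prevent cleavage.

The controls dispose of some explanations for resistance. Spiked lactosamine rules out inactive or inhibited galactosidase, and Lewis x shows that the sequential digestion handles that particular fucosylated structure. Heat-inactivated enzyme excludes shifts caused by handling. None of these shows that every native terminus is a substrate. Fish egg glycans can carry unusual extensions, including an additional β1-4 galactose on the galactose of a Lewis x unit. Such a structure could hinder the fucosidase while also being a poor galactosidase substrate, leaving terminal β1-4 galactose on a peak assigned to the negative panel. A lectin that strictly requires that residue would then bind both panels, and triplicate measurements would only reproduce the misleading result.

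A rule based simply on comparable binding across the panels is therefore unsafe. The resistant peaks that bind need independent structural assignment, which can be confined to those few peaks. Mass spectrometry with fragmentation can locate terminal hexoses, but mass alone cannot tell galactose from mannose, so monosaccharide and methylation linkage analysis should accompany it.

Declare that the lectin does not require terminal β1-4 galactose only if it binds reproducibly, clearly above a nonbinding reference and with measurable affinity, to at least one pure glycan shown by that analysis to lack the residue. If the resistant binders turn out to carry it, move them to the positive panel and make no claim of independence. If their structures remain unresolved, report only that the lectin binds galactosidase-resistant glycans.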